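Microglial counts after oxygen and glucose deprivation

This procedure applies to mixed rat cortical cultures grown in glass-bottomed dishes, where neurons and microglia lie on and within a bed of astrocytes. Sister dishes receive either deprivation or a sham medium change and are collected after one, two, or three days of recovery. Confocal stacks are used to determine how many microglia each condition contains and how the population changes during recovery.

Take totals from Iba1, and use isolectin IB4 only for the round subset. IB4 can leave ramified microglia barely visible against astrocytes, undercounting sham dishes and making activation look like population growth.

1. Fix for 25 minutes in 4% paraformaldehyde, permeabilize in 0.1% Triton X-100, and block with 2% donkey serum for two hours. Iba1 is intracellular, so the antibody needs access.
2. Leave all dishes in rabbit anti-Iba1 overnight at 4°C. Begin at 1:800 and titrate on shams, because thin processes are hardest to reveal. OX42 against CD11b, at 1:50, also labels both forms.
3. Incubate for one hour with a Cy3 or Cy5 secondary and stain nuclei. Apply FITC-IB4 with calcium present, since its binding requires calcium.
4. Collect stacks at ten or more random positions per dish with unchanged settings. Never navigate by lectin, which would draw you toward activated cells.
5. Count each nucleus inside an Iba1-positive body once per stack, regardless of shape or lectin intensity. This step matters most because it keeps ramified cells in the total.
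6. Tally round, IB4-bright cells separately, judging brightness against nearby astrocytes. Calibrate size and intensity limits on coded, hand-scored images, then lock them so that criteria cannot drift.
7. Report total density and the round fraction, calculated as round, IB4-bright, Iba1-positive cells divided by all Iba1-positive cells. Compare sisters stained together to limit batch effects, and confirm activation with MHC II or IL-6.
8. Score sham stacks by lectin alone, then display Iba1 and calculate detection rates for each shape. Sugar competition tests specificity and cannot expose overlooked cells.

The last step is needed because the evidence is qualitative and comes from mixed rat cultures. IB4 may perform adequately in purified cultures, in sections, or with other staining conditions.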